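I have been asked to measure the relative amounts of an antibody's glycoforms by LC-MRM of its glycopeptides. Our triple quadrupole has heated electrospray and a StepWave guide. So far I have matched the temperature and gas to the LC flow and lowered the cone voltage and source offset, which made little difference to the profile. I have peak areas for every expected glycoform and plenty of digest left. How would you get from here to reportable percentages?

First find out whether your source is turning large glycoforms into small ones. Lowering those two voltages does not settle that, because the damage can be governed by drying heat and gas, with a smaller contribution from capillary voltage.

Using the m/z 138 product, monitor a sialylated glycopeptide and its counterpart with one sialic acid fewer. Call their areas at the parent's retention time P and D, and calculate F = D/(D + P). Use a pure standard if the native counterpart coelutes.

Build a factorial experiment around 400 °C, 400 L/h and 3 kV, changing all three factors and replicating the center. Model F alongside parent signal, and adopt the region that minimizes F while preserving usable sensitivity. Those starting values rest on one instrument model and one peptide, so let your own F decide. Screen cone and offset too, since short tryptic glycopeptides may respond to them.

Then derive each glycoform's factor k by dividing its released-glycan HILIC fluorescence fraction by its MRM fraction. Report 100 × kA/Σ(kA), where A is peak area, and check independent samples for low sialylated values.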